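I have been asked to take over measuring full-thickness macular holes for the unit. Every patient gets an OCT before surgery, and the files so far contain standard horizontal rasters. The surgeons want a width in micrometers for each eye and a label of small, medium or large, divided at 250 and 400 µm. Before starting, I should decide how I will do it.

What I need is each hole's waist along its widest direction. That direction is near horizontal only about a quarter of the time, so these rasters will tend to undersize.

For new patients I'll request about 24 centered radial sections, find the widest, and measure its narrowest gap. For existing files I'll keep the raw value and scan mode, marking anything within about 40 µm below a cutoff as probably one group higher, unless it is demonstrably round. The usual shortfall, roughly 50 µm, is thinly established, so I'll check it in eyes scanned both ways.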